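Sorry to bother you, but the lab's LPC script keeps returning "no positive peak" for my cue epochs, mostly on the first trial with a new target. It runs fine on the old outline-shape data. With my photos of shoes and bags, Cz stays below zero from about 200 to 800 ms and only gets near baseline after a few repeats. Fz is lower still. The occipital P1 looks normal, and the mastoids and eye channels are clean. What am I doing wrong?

Probably nothing, as there may be no positive peak to find. Object photographs evoke a large frontocentral negativity (the N2 and N300/N400), often much bigger than for simple outlines, and a negative slow wave can follow, holding Cz below zero throughout the LPC window. These are largest for new pictures and shrink with repetition, matching your first trials and the lower values at Fz. Calling that rise in voltage a growing LPC would wrongly suggest that load or effort increases with practice.

I'd change the measurement:

- Replace peak detection with signed mean amplitude in a fixed window, which works whatever the polarity. Use the lab's established window, or about 475 to 700 ms, ending before the search array appears. Measure at Cz, since parietal sites alone could miss the effect.
- Average by position in the target run for each participant, then compare positions, keeping the first two separate. A change from −6 to −1 µV is a 5 µV positive shift, here probably a smaller negativity.
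- Measure the N2 (200 to 250 ms, Cz) and N400 (350 to 450 ms, Fz and FCz if largest there) separately, and plot scalp maps of repeated minus first presentations for each window. A later parietal maximum suggests an LPC contribution, whereas a persistently frontocentral one suggests mainly a shrinking negativity. If its map and repetition pattern match the N400's, it may reflect lingering familiarity, so check any claim about load against behaviour and, with lateralised cues, contralateral delay activity.
- Check whether the script dropped the flagged epochs or entered zeros for them, and rerun it if so, because either would bias your first-trial results.

Before naming the component, plot Fz, Cz and Pz together, collapsed across repetitions. With a negative slow wave, you should see a sustained frontocentral negativity that fades towards the back of the head. If you don't, check that the reference, prestimulus baseline and high-pass filter (usually 0.1 Hz) match the old study. Avoid filtering harder to bring the trace above zero, since that distorts the effect you want.

If you plan to compare with the outline data, rescore those with mean amplitude too, but don't pool the two sets, because their repetition effects may run in opposite directions and cancel.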